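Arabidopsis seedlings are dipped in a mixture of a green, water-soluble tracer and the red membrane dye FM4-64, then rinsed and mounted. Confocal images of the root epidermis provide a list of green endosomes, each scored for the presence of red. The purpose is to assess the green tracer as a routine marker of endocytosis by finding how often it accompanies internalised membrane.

A vesicle samples whatever is at the plasma membrane when it forms. Suppose green crosses the wall in detectable amounts at time g, red arrives later at r, and uptake is steady until T, after both arrivals. Green vesicles form for T − g, but double-labelled ones form only for T − r. Ignoring fusion and lingering dye, the overlap is

F = (T − r)/(T − g).

Thus a short pulse can give low overlap with no sorting at all. If uptake instead begins at a time s after both have arrived, both intervals become T − s, and F becomes 1.

Cold provides that delay by reversibly stopping endocytosis. Prechill the seedlings, apply both dyes together on ice for about 45 minutes, wash cold, and chase at room temperature for about 40 minutes. Measure F per cell as double-labelled endosomes over all green endosomes.

Unequal wall retention is plausible but unproven, and the timings are borrowed from Chara. Verify that roots recover, increase loading until F stops rising, and include warm-loaded roots with an equal chase.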